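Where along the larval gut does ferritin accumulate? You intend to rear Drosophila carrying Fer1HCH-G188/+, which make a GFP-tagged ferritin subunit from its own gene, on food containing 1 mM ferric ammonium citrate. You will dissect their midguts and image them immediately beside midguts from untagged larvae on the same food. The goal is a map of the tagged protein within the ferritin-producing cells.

The cells being imaged make the tagged protein themselves, and that protein is the thing being mapped. The analysis follows from this.

At each position, measured intensity is I = B + kC. Here B is background, C is the concentration of fluorescent tagged subunit, and k depends on the microscope settings. Untagged guts have C = 0, so they supply B. Rearranging gives C = (I − B)/k, and at fixed, unsaturated settings I − B is a relative map of the subunit.

Trouble begins when someone adds a further step and treats C as a measure of iron received from elsewhere. That step fails in cultured fly prothoracic glands made iron-starved by AGBE knockdown, where blood from iron-fed ferritin-GFP larvae relieves starvation signs without leaving detectable green. Your calculation contains no transfer between tissues and no inference about iron, and GFP works well for locating ferritin in cells that produce it.

Image both sets of guts with identical settings, subtract the background for each gut region, and report the resulting map.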